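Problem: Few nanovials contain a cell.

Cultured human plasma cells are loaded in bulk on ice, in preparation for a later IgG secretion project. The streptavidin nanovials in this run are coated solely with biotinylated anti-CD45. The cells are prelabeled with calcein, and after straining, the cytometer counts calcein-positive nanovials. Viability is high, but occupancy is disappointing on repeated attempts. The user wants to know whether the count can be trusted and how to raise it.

Assessment: Take the count at face value and work on anchoring. Bulk loading of plasma cells causes false signal when the nanovials carry IgG capture antibody, because stray IgG sticks to particles holding other cells. Such assays need soluble anti-IgG during loading. These nanovials carry only anti-CD45, and the readout is a dye inside the cell, so released IgG cannot alter the count. No blocker is needed.

Action: Coat separate batches with anti-CD27, anti-CD38 and anti-CD45. Anti-CD27 is a good first candidate for cultured B cells, although the best anchor depends on what your cells display. Remove debris on a density gradient, then combine chilled cells with each batch at about 1.4 nanovials per cell. Pipette throughout the pellet for 30 seconds, add 1 mL of cold, biotin-free medium, and leave undisturbed on ice for one hour. Rinse twice on a 20 µm strainer and recover into a buffer-precoated tube.

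Divide calcein-positive nanovials by total nanovials for each coating, and choose the one with the highest occupancy, confirming by microscopy that most hold single cells.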